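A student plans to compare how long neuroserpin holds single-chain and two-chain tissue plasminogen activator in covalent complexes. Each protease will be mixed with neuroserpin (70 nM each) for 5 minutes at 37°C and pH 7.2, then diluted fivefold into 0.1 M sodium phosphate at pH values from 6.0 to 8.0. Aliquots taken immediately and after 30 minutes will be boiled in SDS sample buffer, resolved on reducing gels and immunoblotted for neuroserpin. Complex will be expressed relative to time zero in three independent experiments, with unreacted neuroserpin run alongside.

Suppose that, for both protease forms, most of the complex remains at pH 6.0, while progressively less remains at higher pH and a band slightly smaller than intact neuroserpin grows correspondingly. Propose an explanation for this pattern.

A serpin presents its reactive centre loop as a substrate. The protease cuts the loop and forms an ester between its catalytic serine and the serpin's P1 residue. The loop then inserts into β-sheet A, dragging the protease along and distorting its active site so that hydrolysis of the ester is greatly slowed. This acyl-enzyme survives boiling in SDS and appears as a high molecular weight band. If the ester is hydrolysed, the protease is released, leaving cleaved neuroserpin, which runs roughly 4 to 5 kDa below the intact protein because its C-terminal peptide separates on the gel.

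The pattern is therefore best explained by deacylation that accelerates as pH rises. The matching growth of the smaller band shows that the complex is being converted to cleaved inhibitor, since simple dissociation would return intact neuroserpin. All samples formed their complexes at pH 7.2 and are compared with time zero, so the differences reflect what happens after formation.

A likely mechanism is that neuroserpin distorts tPA incompletely, leaving some catalytic function. Deacylation requires the catalytic histidine, with a pKa of roughly 7, to act as a base and activate water. It would be mostly protonated at pH 6.0, preserving the complex, and mostly unprotonated at pH 8.0, allowing breakdown, although the blot does not itself identify the titrating group. Both tPA forms share this machinery, which would explain why neuroserpin holds each longer under mildly acidic conditions.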